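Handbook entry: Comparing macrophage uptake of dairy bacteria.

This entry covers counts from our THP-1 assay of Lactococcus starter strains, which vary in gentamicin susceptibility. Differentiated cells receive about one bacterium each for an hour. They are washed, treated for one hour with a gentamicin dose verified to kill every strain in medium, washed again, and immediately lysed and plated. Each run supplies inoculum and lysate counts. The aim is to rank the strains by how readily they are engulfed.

These colonies come from bacteria that entered a macrophage and were sheltered while gentamicin killed those outside. That shelter becomes unreliable when an aminoglycoside stays in the medium for many hours, because cells gradually take it in and sensitive strains suffer most. Our assay ends directly after a one-hour kill. It has no extended incubation in drug, so the ordinary calculation applies.

1. Convert colonies to colony-forming units (CFU) per well, using the dilution, plated volume and total lysate volume. This puts all plates on one scale.
2. Work out the CFU added per well from each strain's inoculum plates, since equal optical densities need not contain equal numbers of live bacteria.
3. Calculate percentage uptake as 100 × lysate CFU / inoculum CFU, which allows for differences in the number added.
4. Average replicate wells within each run and compare strains across runs, because wells prepared together share their sources of error.
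5. Report the ranking as uptake of viable bacteria. A single early harvest does not measure later persistence.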